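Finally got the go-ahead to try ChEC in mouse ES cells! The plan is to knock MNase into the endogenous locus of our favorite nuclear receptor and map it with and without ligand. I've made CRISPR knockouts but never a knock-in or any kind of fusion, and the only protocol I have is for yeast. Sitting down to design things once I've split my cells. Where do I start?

Start by choosing which end to tag. For a nuclear receptor I'd default to the N terminus, because a C-terminal fusion sits near helix 12 and can disturb coactivator binding. Go C-terminal if your isoforms have different starts, or if a functional GFP or Halo fusion already exists there.

- Use the MNase domain from the yeast constructs, mouse codon-optimized and without its secretion signal. Put 3xFLAG and a flexible spacer between it and the receptor, about 33 residues in total, since a very short linker may not reach the DNA. That length is a yeast default, so confirm cutting in your pilot.
- Pick two guides cutting within about 10 bp of the insertion site. Build a plasmid donor with roughly 800 bp arms that destroys the guide targets.
- Cotransfect the donor with each Cas9 guide plasmid, enrich by brief puromycin selection or sorting, and pick 48 to 96 colonies.
- Screen both junctions with primers outside the arms, then sequence both alleles. Keep two clones, ideally homozygous, and compare protein level, localization and target gene induction with the parent.
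- Make a nuclear free MNase line alongside, at similar expression. Run it with and without ligand, since ligand can change accessibility.

For the pilot, use about 500,000 cells per time point. Wash in calcium-free buffer containing spermidine, protease inhibitors and 0.1 mM EGTA, and titrate digitonin from 0.01 to 0.05% using trypan blue. Add calcium to 2 mM and sample at 0, 0.5, 2, 5 and 15 minutes at room temperature, stopping with excess EGTA and SDS. Include the untagged parent, and sequence early points even if the gel looks uncut. Then run three replicates per condition at the earliest time with clear enrichment at known targets, since late peaks with poor motifs may be nonspecific.

An hour of ligand is a reasonable start, and keep it in the washes. If serum contains your ligand, use charcoal-stripped serum or defined medium, omitting phenol red for ER or vitamin A for RAR.

Allow two to three months. Meanwhile, try CUT&RUN if you have a good antibody. Anti-FLAG CUT&RUN is also your fallback if the fusion cuts poorly.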